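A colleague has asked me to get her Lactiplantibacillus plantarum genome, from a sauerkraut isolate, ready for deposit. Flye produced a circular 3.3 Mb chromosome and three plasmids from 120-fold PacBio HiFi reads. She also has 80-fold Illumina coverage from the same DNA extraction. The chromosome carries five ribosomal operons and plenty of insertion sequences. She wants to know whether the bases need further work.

Those repeats make me wonder about a medaka step. It earns its place with R9.4.1 nanopore data, where even a good hybrid assembly keeps dozens of errors after short-read polishing, probably because many are in repeats. In that setting I would tolerate a temporary flood of homopolymer indels and have NextPolish remove them afterwards.

Her long reads are HiFi, though. They are long enough to span these repeats and accurate enough to give each copy a good consensus during assembly. The weakness I would be trying to repair is absent, and medaka's models are built for nanopore reads anyway.

I will do the ordinary checks. I will map the HiFi reads back, confirm that depth is even, and make sure reads cross each circular junction. Then I will map the Illumina reads and look at any confident disagreements, changing a base only where uniquely placed reads clearly support it. Ambiguous short-read alignments will not get to overrule HiFi inside repeats. If those checks are clean, the assembly goes to annotation and deposit as it stands.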